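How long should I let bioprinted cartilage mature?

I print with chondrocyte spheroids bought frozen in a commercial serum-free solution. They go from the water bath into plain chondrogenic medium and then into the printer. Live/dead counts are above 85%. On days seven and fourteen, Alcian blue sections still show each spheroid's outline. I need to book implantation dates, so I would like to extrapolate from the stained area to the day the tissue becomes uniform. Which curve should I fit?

Best answer: Hold off on fitting, because those outlines may not be closing. Moving thawed spheroids straight into plain medium can kill their outer cells, possibly through a sudden loss of protein osmotic pressure. You then print dead surface against dead surface, and the glycosaminoglycan-poor joins persist. A thin dead coat fits comfortably within your 85% count.

Spheroids from serum-free freezing solutions also benefit from staged washing. Thaw a new 1 mL vial at 37 °C and, keeping everything warm, clear the DMSO with 10 mL of DMSO-free medium containing 90% serum. Step down through 50% and 10% serum, five minutes each, before washing and resuspending in serum-free chondrogenic medium. Mature the prints at 2% oxygen, as 20% also leaves outlines.

The data behind this are scant and purely in vitro, so print both ways, adding never-frozen spheroids of the same donor and age if obtainable. Check where the dead cells sit by confocal imaging, using an ethanol-killed control, and compare joins and blue area at two weeks. Base your schedule on a new time course from spheroids with living surfaces.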